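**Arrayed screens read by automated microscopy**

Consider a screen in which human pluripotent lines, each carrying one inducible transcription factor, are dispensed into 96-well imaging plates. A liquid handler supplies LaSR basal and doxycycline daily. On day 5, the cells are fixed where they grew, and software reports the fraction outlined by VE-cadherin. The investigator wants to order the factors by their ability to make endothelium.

Every well in this design is seeded once and sees a single base medium. Either choice can conceal a capable factor, whichever instrument reads the plate. SOX17 makes only a few percent of undisturbed H9 cells VE-cadherin positive in LaSR basal, but approaches half when they are replated on day 2. ETV2 converts about a third of cells in LaSR basal and upwards of nine tenths in plain DMEM/F12, with no replating.

Whether other factors gain from replating is unknown, so the layout should ask that question. Divide one batch of each line among LaSR basal, mTeSR and plain DMEM/F12, holding prior maintenance medium and added growth factors constant. Prepare twin plates, both with uninduced wells. On day 2, dissociate one twin and reseed it into a freshly coated imaging plate. On day 5, count nuclei and score VE-cadherin, CD34 and CD31 separately. A larger positive fraction without more positive cells is a gain in purity alone.

Order the factors by their best performance, and report the medium and handling beside each score.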